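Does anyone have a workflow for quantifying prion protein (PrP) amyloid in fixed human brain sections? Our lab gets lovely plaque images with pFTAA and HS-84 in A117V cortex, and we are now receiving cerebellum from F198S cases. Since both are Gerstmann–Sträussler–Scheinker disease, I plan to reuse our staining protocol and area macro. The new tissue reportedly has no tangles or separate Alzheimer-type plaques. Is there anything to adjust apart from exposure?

Yes, you will probably need to switch to thioflavin S. Both of your dyes can fail to label F198S cerebellar cores that thioflavin S shows to be amyloid. What they pick out instead is a surrounding halo, probably amyloid-β (Aβ). Your macro would return a plausible number that might contain almost no core area. Having no tangles or separate Aβ plaques doesn't protect you, because this material sits around the prion plaques themselves.

Here is how I would start.

First, cut consecutive sections for thioflavin S, each dye you hope to use, Aβ immunostaining and PrP immunostaining. Choose a mid-region PrP antibody, as those against the ends miss the cores. Don't let the dye slides go through formic acid.

Second, put your trusted A117V cortex in the same run. If it lights up, you can't blame dark F198S cores on a bad batch.

Third, and above all, pick out the cores from the thioflavin and PrP slides before looking at your usual dyes. Give each centre and halo its own score. Look at Aβ in every patient, and look beyond the centre, which can be negative inside a positive ring.

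Fourth, keep pFTAA or HS-84 only if it shows those same cores. A glowing doughnut doesn't qualify, and its dark middle isn't evidence against amyloid. Double-label for Aβ to find out what the ring contains.

Finally, calculate 100 × confirmed core area / sampled tissue area. Thioflavin S stains Aβ too, so check your outlines against both antibodies and cut away Aβ halos. List the overall PrP antibody area separately, as it also counts diffuse, nonamyloid protein.

This behaviour is not extensively documented, and you may not see halos everywhere. Different filament folds might explain it, but that is unproven. Repeat the check whenever you change variant, region, dye or preparation, and carry on using oligothiophenes wherever they pass.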